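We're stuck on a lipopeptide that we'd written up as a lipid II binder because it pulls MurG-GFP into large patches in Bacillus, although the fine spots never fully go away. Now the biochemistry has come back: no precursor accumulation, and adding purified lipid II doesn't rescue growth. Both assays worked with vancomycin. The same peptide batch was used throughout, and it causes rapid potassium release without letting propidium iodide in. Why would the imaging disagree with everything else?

Most likely the peptide depolarises the membrane, and MurG is reporting that. MurG favours fluid lipid domains, and depolarisation clusters MreB, which probably gathers some domains into patches while sparing others. Lipid II binders also produce patches, but vancomycin clears the fine spots and nisin also sends MurG into the cytosol. Your surviving spots therefore fit depolarisation, as does potassium release without propidium iodide entry.

These patterns may not hold for every drug, so compare your peptide with vancomycin, 100 µM CCCP and valinomycin (about 10 µg/mL with 300 mM KCl, plus a matching medium control) at 10 and 30 minutes. Score patches, fine spots and cytosolic signal separately. Measure depolarisation with DiSC3(5) against gramicidin, and confirm with GFP-MinD. Then overlay GFP-MreB images taken 30 seconds apart: continued movement of unclustered, membrane-bound MreB argues against blocked wall synthesis.

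The peptide could also cluster the domains directly. Stain them with DiIC12 and image 2, 5 and 10 minutes after dosing, including untagged cells to exclude GFP aggregation. Dye patches that coincide with MurG support lipid reorganisation, whatever its cause, which you can follow up with Laurdan.

Lipid II binding is now less likely, but not excluded. Leaky, de-energised cells may not accumulate precursor, and binding can require anionic lipids, as it does for daptomycin. To settle it, compare binding and potassium release using phosphatidylglycerol-containing liposomes with and without lipid II. If lipid II makes no difference, drop the claim. For now, I'd describe it as a membrane-active peptide that clusters MurG.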